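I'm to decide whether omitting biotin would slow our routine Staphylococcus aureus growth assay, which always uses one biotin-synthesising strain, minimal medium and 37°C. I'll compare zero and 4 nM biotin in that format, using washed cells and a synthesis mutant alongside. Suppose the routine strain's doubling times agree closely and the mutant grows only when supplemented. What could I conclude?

Contaminating biotin would be most people's concern, but the mutant would answer that.

This does resemble a negative from overly easy conditions, like well-fed hamsters putting off the hibernation that food shortage would trigger. Biotin can similarly help S. aureus at 30°C and not at 37°C, though labs disagree, and anyone working cooler should check.

To mislead me, however, the test would have to omit a challenge present in real use. Our assay never leaves 37°C, so a benefit elsewhere cannot change this decision.

I'll run the comparison as planned, fitting the exponential phases. Close agreement would let me omit biotin and record that it gives no detectable growth-rate advantage for this strain and medium at 37°C.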